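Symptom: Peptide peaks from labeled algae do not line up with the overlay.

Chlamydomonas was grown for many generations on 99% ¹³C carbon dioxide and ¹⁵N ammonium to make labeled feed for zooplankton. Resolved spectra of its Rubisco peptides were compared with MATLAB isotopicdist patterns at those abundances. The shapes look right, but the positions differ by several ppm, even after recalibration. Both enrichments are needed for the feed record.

The likely fault is in the simulation. With only its abundances changed, isotopicdist can misplace highly enriched peptide peaks by over 5 ppm, which recalibration cannot repair. Evidence for that size is limited, so test it. A 100% simulation should equal the unlabeled monoisotopic mass plus 1.0033548 Da per carbon and 0.9970349 Da per nitrogen, well within 1 ppm. Recalculate with a direct centroid calculator such as emass, confirm that it passes, and fit both enrichments with 1 ppm peak matching. Wider tolerances let incorrect carbon and nitrogen values compensate for each other.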